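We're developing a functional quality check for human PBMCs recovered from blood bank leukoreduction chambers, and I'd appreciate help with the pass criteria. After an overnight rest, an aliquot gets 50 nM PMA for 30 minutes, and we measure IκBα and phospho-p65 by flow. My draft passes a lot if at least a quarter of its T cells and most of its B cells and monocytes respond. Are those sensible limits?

Your T cell limit is too lenient, and your monocyte limit would reject good lots. It may seem fair to ask little of T cells when no ionomycin is present, but they don't need it for this readout. PMA reaches IκB kinase through protein kinase C, and nearly every healthy T and B cell should respond. Monocytes give no robust signal under those conditions.

Split each lot into vehicle, PMA and 100 ng/mL ultrapure LPS tubes. After 30 minutes at 37°C, add ten volumes of fixative for 10 minutes at that temperature. Permeabilize in methanol-based buffer on ice for 30 minutes, then block and stain, including CD3, CD20 and HLA-DR.

Pass the lymphocytes when their whole distributions lose IκBα and gain phospho-p65 with PMA, allowing some overlap with vehicle. Judge monocytes on LPS. When a large T cell subset stays at baseline, rule out bad reagent, cool incubation and faulty fixation before failing the lot.

The donor evidence behind these patterns is thin, so set numerical limits using your own known-good chamber preparations.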